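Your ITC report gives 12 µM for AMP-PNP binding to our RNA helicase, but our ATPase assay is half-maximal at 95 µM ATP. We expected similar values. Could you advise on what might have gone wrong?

Probably nothing went wrong. ITC measures an equilibrium Kd, whereas your half-maximal value is a Km, which also depends on hydrolysis and product release. AMP-PNP is also an imperfect ATP mimic, so an eightfold difference is unremarkable.

If you need to explain the gap, I would work in this order:

1. Match the RNA, salt, temperature and free magnesium. RNA matters most, since it often changes a helicase's nucleotide affinity.
2. Confirm that you are measuring initial rates, or use ATP regeneration, because accumulating ADP can inflate the apparent Km.
3. Titrate Mg-AMP-PNP from about 1 to 500 µM into your assay at 95 µM ATP. Simple competition predicts an IC50 near 24 µM, which would mean the methods agree.

If it is far off, we should repeat the ITC under your assay conditions with fresh AMP-PNP.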